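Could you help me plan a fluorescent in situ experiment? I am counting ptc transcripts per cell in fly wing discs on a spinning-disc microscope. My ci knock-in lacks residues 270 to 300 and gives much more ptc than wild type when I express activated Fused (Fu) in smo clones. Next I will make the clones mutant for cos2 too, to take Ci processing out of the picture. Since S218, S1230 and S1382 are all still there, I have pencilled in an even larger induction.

Your transcript counts reflect both how much full-length Ci a cell holds and how active that Ci is. Removing Cos2 blocks processing, but it also changes how Ci responds to Fu. Ci with all its Fu sites is still strongly stimulated, whereas Ci missing a cluster is unaffected or inhibited. Cos2 probably helps Fu work through an incomplete set of sites.

Your deletion removes S286/T294. It can relieve inhibition and lose activating sites at once, so its hyperactivity with Cos2 is no guide. Predict a high baseline without Cos2, followed by a fall, or at best no change, when Fu is added.

1. Check the exact endpoints against all reported Fu sites, recording losses as well as survivors.
2. Make the knock-in the only Ci source, and include dose-matched wild type in every background.
3. Measure Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity. The clones may already be near maximal.
4. Image smo and smo cos2 clones, each with and without activated Fu.
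5. Calculate activity as transcripts per clone cell divided by transcripts per anterior-posterior border cell in wild-type discs from the same experiment. The Fu effect is activity with Fu minus activity without it. Test it two-sided.
6. Confirm that wild-type Ci rises with Fu in clones lacking Cos2, which shows that the kinase works there.
7. Stain full-length Ci to separate abundance from activity. Score anterior Engrailed too, since ptc output can saturate and Engrailed can repress ci.
8. Compare the variant's border with and without Fu kinase activity before calling it unresponsive. The inhibition should not be assumed to occur there.

The evidence for inhibition is narrow, resting on membrane-tethered Fu and ptc-lacZ, and its cause is unknown. Your deletion also removes other residues, so test S286/T294 point substitutions before blaming those sites.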